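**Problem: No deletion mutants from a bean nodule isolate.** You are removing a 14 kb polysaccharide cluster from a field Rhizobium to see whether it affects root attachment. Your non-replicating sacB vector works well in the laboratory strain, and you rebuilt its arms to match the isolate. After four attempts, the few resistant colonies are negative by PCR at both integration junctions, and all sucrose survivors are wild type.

The first crossover is missing, so extra screening or harsher counterselection is unlikely to help. Give recombination more generations by using a donor that replicates in your isolate. Put FRT-flanked spectinomycin resistance and sfGFP between 1 kb arms, with sacB and eforRed on the backbone. Grow transformants overnight in antibiotic-free broth, then plate on spectinomycin with 10% sucrose. Resistance alone no longer shows integration, so pick green colonies without red. Confirm with primers outside both arms, then excise the cassette with Flp. Evidence is limited to Agrobacterium, so first check that both selections work in your host.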